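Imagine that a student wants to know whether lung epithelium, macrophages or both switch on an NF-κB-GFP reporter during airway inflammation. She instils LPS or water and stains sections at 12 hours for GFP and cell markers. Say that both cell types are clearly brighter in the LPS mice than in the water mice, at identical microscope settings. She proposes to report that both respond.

**Question 1. In what circumstances can this stain give a misleading list of responders?**

It can mislead when a lack of signal is used to rule cells out. Twelve hours after carbon nanoparticles, for instance, reporter lungs can show no staining, even though that exposure brings in neutrophils and induces epithelial chemokines in wild-type mice. Responders can then be identified by qPCR of isolated populations.

**Question 2. Does the student's conclusion depend on that kind of inference?**

It does not. Both populations stain above vehicle with the very stimulus she is studying. She is not dismissing any unstained cell type, and she is not using LPS to vouch for a negative result with some other material. Her claim rests on signal that is present.

**Question 3. How should she finish the analysis?**

She should measure GFP within each marker-defined population, summarise it per mouse, and compare the LPS and water groups in the ordinary way. She can then report, as proposed, that epithelium and macrophages both turn on the reporter by 12 hours after LPS.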